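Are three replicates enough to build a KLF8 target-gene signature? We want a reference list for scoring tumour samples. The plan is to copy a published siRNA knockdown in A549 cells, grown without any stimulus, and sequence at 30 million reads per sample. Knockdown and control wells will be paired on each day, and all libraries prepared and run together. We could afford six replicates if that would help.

**Best answer:** Batch effects are what most people would raise, but your pairing and joint processing deal with them.

Your power calculation assumes a real perturbation, on the strength of a precedent alone. When the intended target is missing, a reagent's side effects remain, and because they are reproducible, more replicates only make them more significant. Six could give you a handsome list of the siRNA's off-target responses, which you'd then misread as KLF8 activity in every tumour.

Published knockdown or not, A549 at baseline has almost no KLF8 message, typically under half a part per million. Don't book the sequencer yet. Look up KLF8 in the untreated controls of several unrelated RNA-seq studies per candidate line, and reject lines consistently below about one part per million. Then verify your own stock by raw qPCR values, treating a Ct in the mid-thirties, or roughly five or more cycles behind the housekeeping gene TBP, as grounds to pause. Once you have a line with clear RNA and protein, spend the extra money on a second independent siRNA, with at least three replicates of each.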